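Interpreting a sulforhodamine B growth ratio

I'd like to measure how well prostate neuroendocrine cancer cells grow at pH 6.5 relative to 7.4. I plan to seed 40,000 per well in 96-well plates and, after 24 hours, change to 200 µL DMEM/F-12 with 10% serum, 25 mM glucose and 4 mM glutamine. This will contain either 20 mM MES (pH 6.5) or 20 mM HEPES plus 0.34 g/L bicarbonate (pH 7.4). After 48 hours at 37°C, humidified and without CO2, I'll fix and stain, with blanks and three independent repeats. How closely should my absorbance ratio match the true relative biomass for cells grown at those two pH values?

Your ratio should track relative biomass closely. Sulforhodamine B measures fixed protein, and staining happens after the medium is gone, so culture pH does not affect the dye's response.

What could undo this is lactic acid from the cells pulling the media away from their intended pH. As a rough estimate, an average of 60,000 cells releasing 0.1 to 0.3 pmol per cell per hour would add 1.5 to 4 mM acid to 200 µL over 48 hours. Each medium absorbs roughly 10 mM acid per pH unit, so exhausting the buffers would take several times that output.

The actual drift should be smaller than that load suggests. At pH 7.4, your 4 mM bicarbonate neutralizes additional acid and escapes as CO2. At pH 6.5, acidity itself slows glycolysis. The acid also accumulates gradually, so the cells meet the largest shift only at the end. I would expect a final drift of about 0.1 to 0.3 units, and roughly half that averaged over the incubation, against a starting gap of 0.9. The cultures will remain a near-neutral one and a distinctly acidic one.

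The straightforward reading therefore holds. With absorbances in the linear range, your blank-subtracted ratio should match relative biomass at approximately pH 6.5 and 7.4 to within ordinary assay scatter, roughly 10 to 20%.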